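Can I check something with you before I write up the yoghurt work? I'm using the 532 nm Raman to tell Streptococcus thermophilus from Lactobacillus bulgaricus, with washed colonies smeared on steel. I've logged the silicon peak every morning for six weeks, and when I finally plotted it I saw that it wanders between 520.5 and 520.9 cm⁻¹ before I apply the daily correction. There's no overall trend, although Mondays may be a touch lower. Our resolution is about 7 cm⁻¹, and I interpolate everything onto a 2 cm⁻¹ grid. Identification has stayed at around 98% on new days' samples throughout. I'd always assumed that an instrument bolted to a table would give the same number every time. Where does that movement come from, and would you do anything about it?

That movement is normal, and I wouldn't change anything. A spread of ±0.2 cm⁻¹ over six weeks is good stability, and you already correct for it.

It mostly comes from temperature. Bolting the instrument down doesn't stop the spectrograph and its mounts expanding slightly, which moves the spectrum across the detector by a fraction of a pixel. The laser wavelength also wanders, and your whole range corresponds to only about 0.01 nm. Grating repositioning, focus and peak fitting add a little more. The Monday dip, if real, could reflect weekend room temperatures or a colder start, but six Mondays are too few to tell.

Even uncorrected, 0.4 cm⁻¹ is a fifth of your grid spacing and about 6% of your resolution. You can see it because a strong peak's centre can be located much more precisely than its width. Your steady 98% on new days is the best evidence that it does no harm.

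Keep the morning check, with a consistent warm-up and laser power, and investigate only a sustained trend or a sudden jump of around 1 cm⁻¹. For the methods, you could write: "The wavenumber axis was corrected daily against silicon, whose uncorrected position ranged from 520.5 to 520.9 cm⁻¹ over six weeks with no overall trend." Add the reference value you correct to, and go ahead with the write-up.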